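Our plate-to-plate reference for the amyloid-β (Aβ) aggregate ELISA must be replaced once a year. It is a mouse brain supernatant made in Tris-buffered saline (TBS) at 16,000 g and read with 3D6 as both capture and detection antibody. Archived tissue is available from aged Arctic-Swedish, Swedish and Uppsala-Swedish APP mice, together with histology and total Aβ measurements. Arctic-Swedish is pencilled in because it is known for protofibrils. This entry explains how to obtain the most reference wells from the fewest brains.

1. Shortlist tissue by how loose its plaques are and how hard you will spin it. At 16,000 g, put Uppsala-Swedish first. Its rapidly aggregating Aβ forms diffuse deposits that probably fragment during homogenisation and remain in the supernatant. The compact cores of the other lines mostly sediment, so neither total Aβ nor a reputation for protofibrils reliably predicts yield. For a reference made at 100,000 g, favour Arctic-Swedish or Swedish, because the order can invert.

2. Standardise the extraction. Bead-homogenise at 1:5 in TBS, then spin for one hour at 16,000 g and 4 °C. Published rankings are useful only when buffer, spin and antibodies resemble ours.

3. Pilot all three lines. Support for the shortlist is limited to a few lines in old age, and plaque dispersal has not been shown directly. Divide each supernatant, take one portion to 100,000 g and assay serial dilutions of both.

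4. Work out 1 − C100/C16, using the concentrations measured after 100,000 g and 16,000 g. This is the share of signal carried by sedimentable material, and it determines how the stock must be handled.

5. Score each line as supernatant volume times the dilution factor that reaches the reference signal. Use the highest scorer, since this product tells you how much working reference a brain supplies.

6. Treat a largely sedimentable stock as a suspension. Hold bead settings constant and mix throughout dispensing to keep tubes alike. Do not filter or respin it, as either may remove the aggregates you want.

7. Assay the first and last tubes and a freeze-thawed tube to detect settling or freezing losses. Monitor stability over the year separately.

8. Record the antibody pair and spin on the box. A new antibody may rank the tissues differently, and this reference's strength says little about its small oligomer content.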